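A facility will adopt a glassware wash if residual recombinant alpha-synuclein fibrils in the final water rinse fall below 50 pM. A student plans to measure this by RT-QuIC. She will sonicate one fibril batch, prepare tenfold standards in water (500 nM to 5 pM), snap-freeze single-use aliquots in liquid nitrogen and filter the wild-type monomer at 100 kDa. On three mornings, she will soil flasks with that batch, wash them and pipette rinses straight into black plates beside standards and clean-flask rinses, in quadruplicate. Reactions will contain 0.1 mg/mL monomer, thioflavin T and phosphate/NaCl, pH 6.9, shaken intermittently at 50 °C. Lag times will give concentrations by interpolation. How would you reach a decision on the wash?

Lag time measures seeding activity, so we can turn it into concentration only if a picomole of standard seeds like a picomole in the rinse. Using one sonicated batch removes differences between preparations, provided the limit and standards use the same units. Filtering the monomer reduces preformed seeds, and although 50 °C encourages spontaneous aggregation, the clean-flask rinses will show whether that encroaches on the 50 pM signal. Sharing a plate covers daily variation in monomer and shaking.

The histories of the seeds are less well matched. The standards are diluted in water, frozen and thawed, while the rinses go straight into the plate. Alpha-synuclein fibrils can dissociate in the cold, and freezing can also break or clump them. At picomolar levels without carrier, losses to ice surfaces and tube walls can take a large share. Single-use aliquots avoid repeated thawing, but still undergo one cycle. If the standards lose activity, their lags lengthen, we overestimate the residue and may reject a good wash. If fragmentation dominates, we could pass a bad one. All three mornings could agree while sharing this bias.

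The liquids may differ too. A final rinse is nominally water, but traces of cleaning agent could speed or slow seeded growth. An unseeded clean-flask rinse cannot reveal inhibition, because it is expected to stay negative anyway. Fibrils could also remain on the glass, but the stated criterion concerns the rinse, so that only limits what we claim.

I would make two changes to the standards: dilute them freshly each morning from the same unfrozen, room-temperature stock used for soiling, and use final rinse from an identically washed, unsoiled flask as the diluent. We would then adopt the wash if rinses consistently seed more slowly than the 50 pM standard, with that standard clearly separated from the blanks. I am fairly sure the frozen curve risks misleading us, although the size and direction of the error are uncertain.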